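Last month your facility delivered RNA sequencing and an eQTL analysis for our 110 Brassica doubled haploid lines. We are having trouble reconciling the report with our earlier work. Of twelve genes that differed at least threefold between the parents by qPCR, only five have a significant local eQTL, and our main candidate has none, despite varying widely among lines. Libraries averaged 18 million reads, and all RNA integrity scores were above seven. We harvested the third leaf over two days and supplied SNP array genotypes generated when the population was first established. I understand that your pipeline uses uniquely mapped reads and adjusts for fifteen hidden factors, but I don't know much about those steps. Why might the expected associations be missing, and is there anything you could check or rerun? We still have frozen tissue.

My first suspicion is that the hidden factor correction removed real genetic signal. These factors absorb expression patterns shared across genes, but fifteen is quite a few for 110 doubled haploids, whose large linkage blocks can themselves be picked up as factors. We can test this and the main alternatives with the existing data, in this order.

- We can rerun with zero, five and ten factors, including harvest day as a covariate, and check whether any factor maps near your genes. If the associations return, we would drop the factors responsible.
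- Brassica's duplicated genes produce reads that match several copies and are discarded by unique mapping. We can inspect those losses and requantify with Salmon, ideally using both parents' transcripts. Your qPCR primers may also amplify several copies, so the two methods could be measuring different things.
- Lines may have been mislabeled or outcrossed since genotyping. Comparing SNPs in the RNA reads with the array calls would let us correct or exclude mismatches. Five successful associations argue against wholesale scrambling, but a few swaps would weaken others.
- The differences may be controlled from elsewhere in the genome. A threefold parental difference needn't be local, so five of twelve is plausible even with a sound analysis. We can scan all twelve genome-wide and, if this is B. napus, check for homoeologous exchanges that alter copy number.

The quickest check for your candidate is to plot its unadjusted expression by nearest marker genotype and harvest time. Separation by genotype implicates the correction, two groups unrelated to genotype suggest a distant locus or misplaced marker, and a trend with time suggests daily regulation.

Please send us the primer sequences, harvest order and times, and the conditions used for the parental qPCR. Your depth and RNA quality are adequate, so I wouldn't resequence. If the candidate remains unexplained, use the frozen tissue for copy-specific qPCR on about ten lines of each local genotype.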